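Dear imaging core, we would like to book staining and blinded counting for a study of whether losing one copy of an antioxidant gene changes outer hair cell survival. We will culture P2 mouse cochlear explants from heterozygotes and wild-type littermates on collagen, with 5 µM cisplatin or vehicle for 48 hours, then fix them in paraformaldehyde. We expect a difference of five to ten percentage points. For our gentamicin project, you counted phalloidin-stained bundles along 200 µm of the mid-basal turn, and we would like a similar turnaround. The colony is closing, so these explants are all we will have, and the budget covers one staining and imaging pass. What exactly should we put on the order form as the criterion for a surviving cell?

The expected difference is only five to ten percentage points, and there is one staining pass on tissue that cannot be replaced. Whatever I count therefore has to track survival closely, because a modest scoring bias could be as large as the effect.

Repeating the phalloidin bundle count is tempting, since it is quick and the core already does it. But a bundle is a structure on top of a cell. A stressed hair cell can lose or collapse its stereocilia while its body remains alive in the epithelium, and apical actin can linger after the nucleus has condensed. Immature bundles also get flattened in culture. Blinding would protect against observer bias, but if the gene affects bundle fragility, even a perfectly blinded count would report that as death.

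So I want a cell body marker. Prestin is specific to outer hair cells, but its expression is still rising at this age, which would make faint cells ambiguous. Myosin VIIa should be strong in these explants and works with paraformaldehyde. It also labels inner hair cells, although their position across the pillar cells should separate them well enough at this dose.

Myosin VIIa can persist in corpses and fragments, so I would require a healthy nucleus too. A death stain adds little, because it catches only cells dying at fixation and misses those already cleared. The gradient in sensitivity along the cochlea is handled by keeping the mid-basal position fixed. Imaging through the cell bodies will take somewhat longer, but it fits within one pass.

I would write: "A surviving outer hair cell is a myosin VIIa-positive cell body in the outer hair cell region containing an intact, uncondensed, unfragmented DAPI-stained nucleus, whether or not a bundle is present. Count blind in confocal stacks through the full epithelium along 200 µm of the mid-basal turn, with phalloidin for orientation only." My one precaution is to use an antibody lot and dilution the core already trusts in cochlear whole mounts. I am confident in this criterion, though less sure that the available animals will resolve a five-point difference.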